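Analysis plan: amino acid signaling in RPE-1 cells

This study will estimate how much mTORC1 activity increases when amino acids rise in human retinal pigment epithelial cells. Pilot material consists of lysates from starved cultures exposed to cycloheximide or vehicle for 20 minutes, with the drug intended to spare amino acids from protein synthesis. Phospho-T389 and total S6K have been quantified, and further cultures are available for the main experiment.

Conventionally, the difference between drug and vehicle would be taken as the amino acid effect, but this may overstate it. Cycloheximide also halts production of NPRL2, a subunit of the mTORC1 suppressor GATOR1. Its half-life is approximately 15 minutes when tagged and overexpressed, although endogenous turnover and the resulting bias are uncertain.

**Primary analysis.** The estimate will come from inhibitor-free cultures starved for 50 minutes and then resupplied for 10 minutes with warm, pH-neutral amino acids, including glutamine, at normal medium concentrations. Glucose and dialyzed serum will be fixed. The endpoint is phospho-T389/total S6K relative to mock-treated starved controls.

**Secondary analysis.** Cycloheximide and vehicle cultures will be assayed at 0, 5, 10, 15 and 30 minutes for intracellular amino acids, phosphorylation and NPRL2, with antibody specificity established by depletion. Half-life will equal −0.693 divided by the slope of ln(loading-normalized NPRL2) against time.

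**Reporting rule.** Drug results will be labeled responses to translation inhibition unless amino acids and phosphorylation increase before NPRL2 decreases. Either way, other unstable inhibitors will be acknowledged as possible contributors.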